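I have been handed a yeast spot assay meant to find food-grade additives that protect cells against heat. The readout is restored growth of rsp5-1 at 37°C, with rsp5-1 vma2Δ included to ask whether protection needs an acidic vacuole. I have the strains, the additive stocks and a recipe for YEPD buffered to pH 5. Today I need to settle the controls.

My untreated baseline matters most. This medium itself lets rsp5-1 grow at 37°C, as it does glc7-12, so useless additives could look protective. Their vma double mutants grow very poorly there, so that false protection would even look dependent on the vacuole.

The evidence comes from one laboratory, so I will first spot wild type, both singles and the double without additives, on buffered and unbuffered YEPD at 25°C and 37°C. I will screen rsp5-1 where it fails, presumably on unbuffered plates, and judge each strain against its own untreated control.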